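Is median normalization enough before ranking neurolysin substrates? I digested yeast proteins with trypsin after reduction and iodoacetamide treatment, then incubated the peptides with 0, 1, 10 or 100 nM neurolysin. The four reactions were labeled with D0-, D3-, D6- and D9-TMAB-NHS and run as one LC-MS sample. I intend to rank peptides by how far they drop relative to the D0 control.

Most people would normalize and rank just as you propose, but one scaling factor per channel cannot correct losses that depend on sequence. Your four tags are separate preparations, and their impurities can iodinate Tyr and His and cyanylate Cys to different degrees. A loss with D9 would look like neurolysin activity, and a loss with D0 would mask it.

Rerun the search allowing +125.897 and +251.793 Da on Tyr and His, and +24.995 Da on Cys as an alternative to alkylation. Next, take every sequence with any of these residues out of the ranking. An unmodified peak is no reassurance, as it represents only what the side reaction left behind. Your iodoacetamide step should protect Cys, but it does nothing for Tyr or His.

Rank what remains, perhaps half the library, by 1 − D9/D0, and check that D3 and D6 fit the dose trend.

Your batches may be clean. To find out, label four identical untreated aliquots, and loosen the filter only if the channels agree and side products are negligible.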